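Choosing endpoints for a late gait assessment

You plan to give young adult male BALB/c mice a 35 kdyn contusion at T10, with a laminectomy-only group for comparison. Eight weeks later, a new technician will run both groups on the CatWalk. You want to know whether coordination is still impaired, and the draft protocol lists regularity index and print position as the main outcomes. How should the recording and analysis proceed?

A gait score reveals injury only if injured animals differ from shams of their own strain, and sham gait varies between strains. Male A/J shams have abnormal print positions and regularity near 50%. Eight weeks after mild contusion, both measures can miss a deficit in that strain, so it needs girdle support (both forepaws or both hindpaws alone) and four-paw support as well.

Your mice are BALB/c. Their shams have a regularity of about 80–90%, and both of your chosen measures detect this injury in males at eight weeks. Follow the draft protocol.

1. Accustom the mice to the walkway and record preoperative crossings. Use these to set the camera and detection thresholds, then keep the settings constant.

2. At week eight, test injured mice and shams in the same sessions, in mixed order, with the technician unaware of group assignments.

3. Collect at least three uninterrupted crossings per mouse and save the speed of each. Repeat runs in which the animal stops, rears or turns.

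4. Review the prints and correct any detection or labelling errors. A mislabelled paw can make a normal step sequence look irregular.

5. Calculate regularity index and print position for each crossing, then average within each mouse. The animal is the unit of analysis.

6. Compare the injured group with the BALB/c shams, reporting each difference with its confidence interval. Check whether the differences remain after adjustment for walking speed.

7. Read the results alongside Basso Mouse Scale scores, especially if a gait comparison shows no difference. Lower regularity and shifted print positions in the injured group indicate a lasting coordination deficit.

There is no reason to substitute girdle and four-paw support, which can miss mild contusion in BALB/c. Keep regularity index and print position as the main outcomes and book the sessions.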